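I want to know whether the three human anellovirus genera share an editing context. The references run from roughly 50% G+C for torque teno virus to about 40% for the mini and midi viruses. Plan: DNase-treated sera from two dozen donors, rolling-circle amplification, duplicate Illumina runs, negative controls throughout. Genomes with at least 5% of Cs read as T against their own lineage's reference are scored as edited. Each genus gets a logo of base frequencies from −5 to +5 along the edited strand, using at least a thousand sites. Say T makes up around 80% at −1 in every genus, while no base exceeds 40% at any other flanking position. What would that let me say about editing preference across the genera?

Raw logos do include background composition, so the first question is how much T you would expect anyway. At 40 to 50% G+C, that is roughly 25 to 30%, perhaps 35 to 40% on a T-rich strand. To explain your result, about four in five available Cs would have to follow T in every genus. That is implausible, and general T richness would raise the other flanking positions too.

Handling also deserves a look, because single-stranded DNA deaminates relatively easily. DNase removes unprotected DNA without changing bases. Extraction and heat denaturation can deaminate occasional Cs, but far fewer than 5%, and without such sharp selectivity for a preceding T. Rolling-circle amplification can overrepresent particular molecules, but neither it nor sequencing should create this context across a thousand distinct sites per genus.

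You could therefore say that all three genera share a strong preference for editing C in a 5′-TC context, with roughly two- to threefold enrichment of T at −1 and no comparably strong preference elsewhere in the window. That is consistent with TC-preferring APOBEC3 enzymes and unlike the CC preference of APOBEC3G. It would not identify the enzyme, or show that the same one edits all three genera.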